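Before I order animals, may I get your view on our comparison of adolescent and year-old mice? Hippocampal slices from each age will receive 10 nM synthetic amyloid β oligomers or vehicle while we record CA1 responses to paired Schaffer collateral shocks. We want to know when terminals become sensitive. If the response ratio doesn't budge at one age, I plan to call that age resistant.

You could end up labelling responsive terminals resistant. In mouse CA1, low oligomer doses can raise release without altering the standard ratio. Findings vary between laboratories and concentrations, so establish the direction at both ages yourself.

Load FM1-43, drive unloading at 5 Hz, and photograph the terminals every 15 seconds. Quicker fading means increased release. Keep ratios as secondary evidence, recorded in 100 µM cyclothiazide for both treatments alongside time-matched solvent controls. Judge sensitivity by comparing each age's dye half-life in oligomers with its own vehicle value.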